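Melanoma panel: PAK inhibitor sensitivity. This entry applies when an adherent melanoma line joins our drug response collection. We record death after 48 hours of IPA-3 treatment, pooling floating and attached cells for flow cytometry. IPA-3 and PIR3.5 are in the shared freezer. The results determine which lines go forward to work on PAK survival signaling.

1. Test every new line with vehicle, PIR3.5 and IPA-3, using 5, 10 and 20 μM for 48 hours. Although inactive against PAK, PIR3.5 is sometimes much the more lethal compound. This warning rests on limited leukemia data, so only your own plate can settle it for melanoma.

2. Accept PIR3.5 as a control only where death stays close to vehicle. Otherwise, record its toxicity and never subtract it. It may overstate the background, and it does not show that IPA-3 acts off-target.

3. Standardize seeding, because thinly seeded cells can accumulate more inhibitor.

4. Harvest unstained cells at one hour and record IPA-3 fluorescence (excitation 405 nm, emission 450 nm). Subtract the untreated mean from the treated mean and divide by the cube of the detached cells' diameter. Low values flag lines whose apparent resistance may reflect low exposure.

5. Blot phospho-PAK2 Ser141 and total PAK2 at two hours, before dying cells lose the protein.

6. Label killing as PAK-mediated only after an independent perturbation matches both inhibition and death, since the isomer cannot prove specificity.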